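A hasty reader of a splicing assay calls an insert inactive because it matches the "neutral" control. But that control can carry an overlooked motif that suppresses a splice site, in which case both inserts are suppressors.

Similarly, bare roughened plastic removes bacteria from liquid, probably by adhesion, while plastic with a light-activated coating removes few in darkness. Subtracting the bare result understates the coating's killing. In each case the yardstick has an effect of its own.

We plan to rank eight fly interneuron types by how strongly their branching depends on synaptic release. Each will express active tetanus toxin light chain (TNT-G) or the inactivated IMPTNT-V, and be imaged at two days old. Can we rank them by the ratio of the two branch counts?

Every score rests on one manipulated reference, and any movement it shares with the treatment is divided away.

| Case | Reference | What is understated |
|---|---|---|
| Splicing | "Neutral" insert | Suppression |
| Disinfection | Bare plastic | Killing |
| Flies | IMPTNT-V | Branching change |

A neuron that responds to both constructs could therefore rank misleadingly low.

IMPTNT-V can slightly alter branching and may be weakly active. This is known from only one cell type, so no common correction exists. Include matched reporter-only flies for each of the eight drivers. Express both toxin lines relative to that baseline, compare them with each other as well, and flag any neuron whose IMPTNT-V shift could change its rank.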